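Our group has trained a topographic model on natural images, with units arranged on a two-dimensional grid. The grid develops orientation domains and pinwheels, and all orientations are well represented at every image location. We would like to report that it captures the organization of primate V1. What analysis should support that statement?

Support it with clustering in visual space. Fit each unit's receptive field, put an unsmoothed, orientation-colored dot at its center, and test whether like orientations gather more than uniform random points and shuffled labels allow. Your grid represents cortex only if receptive-field position progresses smoothly across all of it. With merely local retinotopy, as in topographic ICA, the same units can form pinwheels on the grid and salt-and-pepper in the image. Good coverage offers no reassurance, because scrambled maps cover excellently. Make the claim only if the domains remain after replotting.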